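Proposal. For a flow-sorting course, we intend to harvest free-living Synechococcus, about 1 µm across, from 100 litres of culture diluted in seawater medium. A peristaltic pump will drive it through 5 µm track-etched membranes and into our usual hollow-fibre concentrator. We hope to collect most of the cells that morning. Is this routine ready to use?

Review. Any preliminary removal step can carry off wanted material, much as trimming a retina's edge lowers its total cell count. In this kind of rig, fibrous cartridges rated as coarse as 20 µm can lose around 40% of the cells, probably by catching them within a thick mat.

Your smaller rating might therefore sound worse, but that sort of capture requires a depth of fibres. A track-etched membrane is a thin sheet with discrete holes, and free-living Synechococcus pass readily through the 5 µm grade. Expect roughly 95% recovery after concentration. Keep the membranes, pump and concentrate as you normally do, and take the harvest to the sorter.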